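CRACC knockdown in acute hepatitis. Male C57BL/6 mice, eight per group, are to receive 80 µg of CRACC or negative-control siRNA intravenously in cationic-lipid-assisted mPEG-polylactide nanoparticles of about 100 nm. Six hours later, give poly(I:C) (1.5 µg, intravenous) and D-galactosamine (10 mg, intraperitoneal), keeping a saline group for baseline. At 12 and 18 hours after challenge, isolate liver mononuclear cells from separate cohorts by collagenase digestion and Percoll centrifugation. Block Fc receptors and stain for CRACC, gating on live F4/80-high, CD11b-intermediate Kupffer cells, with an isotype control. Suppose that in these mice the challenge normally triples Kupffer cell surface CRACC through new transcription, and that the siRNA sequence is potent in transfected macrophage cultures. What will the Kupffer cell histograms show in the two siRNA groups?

If these histograms misled you despite clean saline, isotype and control-siRNA groups, the unseen step would most likely be delivery, since potency in culture says nothing about uptake in the liver. The particles might miss many Kupffer cells or enter other cells. To erase the shift, though, they would have to miss most of them, which is unlikely. Kupffer cells line the sinusoids and avidly capture 100 nm particles, PEG only slows this, and roughly 4 mg/kg is a substantial dose. Uptake elsewhere would complicate attributing any liver protection to Kupffer cells, but you are measuring CRACC on those cells directly.

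Six hours might also seem short, because siRNA cannot remove existing protein. However, the rise you want to block needs new transcripts, and silencing can begin within hours and last for days.

I expect the control-siRNA histogram to sit at about three times the saline signal after background subtraction. The CRACC-siRNA histogram should lie clearly to its left at both 12 and 18 hours, shifted towards the saline position. It will probably remain above the isotype because of pre-existing protein and incomplete silencing, perhaps with a brighter shoulder of cells that received less siRNA.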